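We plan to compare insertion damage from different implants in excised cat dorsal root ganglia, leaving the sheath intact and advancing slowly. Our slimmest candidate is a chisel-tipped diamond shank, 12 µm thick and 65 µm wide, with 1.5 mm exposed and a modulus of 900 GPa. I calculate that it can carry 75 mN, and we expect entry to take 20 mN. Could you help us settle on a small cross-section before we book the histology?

The usual approach treats the tip as pinned and trims the shank until a severalfold margin remains, but that margin does not ensure entry into these ganglia. Expect roughly a fifth to over half of insertions with shanks like yours to fail by buckling or breaking. You need a much stiffer shank before you can compare tracks.

1. Recalculate for the worst case, a tip that is free to move sideways. The buckling load is P = π²EI/(KL)², where E is the modulus, L is the exposed length, and I = wt³/12 for width w and thickness t. Your 75 mN uses K = 0.7. A free tip has K = 2, which leaves about 9 mN.

2. Aim for a free-tip load of at least about three times the penetration force. Shanks that stiff enter reliably, although nobody has established how much smaller the margin could be.

3. Measure that force in your tissue with a shank too stiff to buckle. At your width, expect roughly 10–30 mN for thicknesses of 15–50 µm, with thicker shanks needing more.

4. Solve for thickness using t = [48PL²/(π²Ew)]^(1/3). A force of 20 mN sets P at 60 mN and calls for about 23 µm of your diamond. A force of 30 mN calls for about 26 µm.

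5. If that rectangle is too bulky, change its shape. A diamond T-section, made of an 11 × 65 µm plate with a rib 27.5 µm deep, penetrates reliably at your length.

6. To keep any thinner candidate, record force and video for about ten insertions into fresh ganglia at your working angles. Bowing well below its pinned-tip load means sizing with K = 2. Bowing near that load means remeasuring the force with a stiffer shank and resizing. If it enters every time, confirm that in tissue from other animals.

Build the histology comparison around the T-section and the resized rectangle.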